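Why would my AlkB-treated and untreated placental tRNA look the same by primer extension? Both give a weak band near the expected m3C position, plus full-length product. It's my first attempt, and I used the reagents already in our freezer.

My best bet is that the AlkB reaction didn't work, most likely because the iron or ascorbate had oxidized. Make both fresh, along with the 2-oxoglutarate. Try 50 mM HEPES at pH 7.5, 100 µM ferrous ammonium sulfate, 1 mM 2-oxoglutarate and 2 mM ascorbate, with a two- to fourfold molar excess of AlkB over tRNA, for one to two hours at 25 °C. Keep EDTA out until you quench, then clean up before extension.

The quickest check is to treat a known m3C or m1A oligo alongside. If its stop survives fresh cofactors, replace the enzyme. If it disappears but your band remains, briefly heat and snap-cool the tRNA before treatment to improve access.

The band could also be a structural pause or a break in the RNA, especially as placenta is rich in RNase and anticodon loops are easily cut. Check integrity on a urea gel and map the band against a sequencing ladder, expecting extension to end one nucleotide before C32. The same band from an unmodified transcript points to structure.

Finally, your reverse transcriptase may read through m3C, leaving little signal to lose. Check which one you used, because even ProtoScript II, an M-MuLV derivative, reads through with misincorporation in its standard buffer with 1 mM dNTPs at 42 °C. Full-length product can therefore come from methylated tRNA. AMV enzyme or lower dNTPs should strengthen a real stop. If it remains ambiguous, sequence RT-PCR products and look for AlkB-sensitive mismatches.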